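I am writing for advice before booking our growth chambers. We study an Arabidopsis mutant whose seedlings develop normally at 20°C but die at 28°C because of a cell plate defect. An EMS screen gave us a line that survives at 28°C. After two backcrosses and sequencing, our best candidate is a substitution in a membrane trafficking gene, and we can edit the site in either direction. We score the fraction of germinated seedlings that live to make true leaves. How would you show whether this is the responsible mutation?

Book enough space for several temperatures half a degree apart. Your line was selected with all its EMS changes present, and two backcrosses may have left some that help it survive. The substitution alone could improve cell plate formation and still leave nearly every seedling dead at 28°C. Testing only there could make you discard the right gene.

Begin by making the substitution in the unmutagenized mutant, undoing it in the surviving line, and adding it to wild type. Keep independent homozygous lines for each edit.

While those plants grow, sow the original mutant at 28, 27.5 and 27°C, and go lower until a few seedlings survive. A modest improvement should be easiest to see at that boundary. Half a degree may be enough, but the evidence for such narrow windows is limited and comes from worms, so let this pilot set your range.

Then write down your conditions and grow every genotype at the boundary, at 28°C and at each step between. Put the original mutant and the surviving line beside the edited plants every time. Measure temperature at the plates, since lamps can warm them above the chamber setting, and hold seedling age and exposure time constant.

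For each seed parent, divide survivors by seedlings germinated. Compare genotypes within each temperature and report the whole series. If the substitution harms otherwise wild-type plants, judge the double mutant against the product of the single-mutant survival fractions. Values of 0.15 and 0.60, for instance, would predict 0.09 without interaction.

If undoing the change removes rescue, your line needs it. If the recreated plants are rescued only below 28°C, it is a partial suppressor, and the screened line's advantage suggests other contributors. Give it up only if undoing it makes no difference and recreating it fails even at the boundary. Confirm any rescue across your independent lines, and inspect cell plates if you can.

Should the recreated plants match the screened line at 28°C, you can establish causality without the cooler chambers.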